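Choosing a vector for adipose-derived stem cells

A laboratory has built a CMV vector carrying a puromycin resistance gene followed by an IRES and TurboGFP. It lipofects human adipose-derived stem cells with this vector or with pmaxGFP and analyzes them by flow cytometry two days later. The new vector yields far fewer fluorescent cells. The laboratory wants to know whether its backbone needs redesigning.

Such percentages arise by counting cells brighter than an autofluorescence threshold, so they reflect signal per cell as well as delivery. Even related GFPs score differently. Substituting TurboGFP for the aggregating pmaxGFP reporter lowers both brightness and percent positive. A fair comparison therefore requires an identical reporter in both backbones.

Transfer the entire insert, preserving its translation start context, into the control backbone. This also matches position, which matters because an IRES-driven gene gives roughly a third of the first gene's expression. Transfect the stem cells with equimolar new vector (A), recloned control (B) and original control (C), gating on a nonfluorescent plasmid. Repeat on separate days and calculate within-day ratios for percentage and intensity:

A/C = (A/B) × (B/C)

A/B isolates the vector, while B/C captures the insert. If A equals B and both trail C, the insert is responsible. If A trails B, examine the promoter and intron.

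Evidence on the reporter effect's size is sparse, so measure it locally. Check for overlap with the negative peak, and assay uptake independently before claiming a delivery difference.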